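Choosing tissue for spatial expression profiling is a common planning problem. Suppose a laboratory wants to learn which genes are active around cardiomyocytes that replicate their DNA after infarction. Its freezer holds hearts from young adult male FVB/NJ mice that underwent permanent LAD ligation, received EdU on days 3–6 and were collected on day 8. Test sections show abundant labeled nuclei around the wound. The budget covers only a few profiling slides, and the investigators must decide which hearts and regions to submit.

The stored hearts are poorly suited to this question. Their labeled nuclei belong overwhelmingly to interstitial and inflammatory cells. Cardiomyocyte DNA synthesis in these animals reaches its maximum at roughly days 12–15, and the first week offers about a tenth as many events at best. Profiling the brightest early regions would mainly describe wound healing. Suitable tissue should be located before any profiling slides are used.

First, prepare a new cohort with sham controls. Administer 200 µg EdU intraperitoneally on each of days 12–15, and harvest on day 17. This window is approximate and has limited support. To verify it, or to adapt it to another strain, sex, age, injury or treatment, stagger four-day windows over three weeks with a fixed dose and harvest delay. It should not be assumed for neonates or reperfused hearts.

Second, sample five planes 500 µm apart from the ligature downward. Apply an intronic Tnnt2 RNAscope probe, ideally of 20 probe pairs, before developing the EdU. Cytoplasmic markers risk assigning a neighbor's labeled nucleus to a myocyte.

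Third, compute each zone's index as 100 × nuclei positive for both signals / all probe-positive nuclei. Expect only about one in two hundred at the border and one in fifty among survivors within the infarct. Because relative error is near 1/√k for k positives, 20% precision requires some 5,500 and 1,300 nuclei, respectively. The animal is the unit of replication.

Fourth, confirm delivery from interstitial labeling, and check that remote and sham myocytes are nearly blank.

Finally, select regions containing verified labeled myocytes, especially surviving islands in the infarct, together with unlabeled regions of the same zone. EdU records past synthesis, whereas RNA reflects the day of harvest. Capturing expression during synthesis therefore requires additional hearts collected within the peak, shortly after a dose. In either case, the resulting genes are associated with DNA synthesis, which does not establish division.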